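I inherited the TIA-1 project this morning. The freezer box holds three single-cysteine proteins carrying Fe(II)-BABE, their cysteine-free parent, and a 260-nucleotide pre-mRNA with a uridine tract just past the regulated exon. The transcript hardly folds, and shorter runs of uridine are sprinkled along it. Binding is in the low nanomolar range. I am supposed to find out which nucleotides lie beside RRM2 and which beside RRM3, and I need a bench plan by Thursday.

Those scattered uridines on an unfolded RNA are what bother me. TIA-1 is not fussy, so with nothing else in the tube it could settle on any of them and cut there. My instinct is to keep radical chemistry free of crude material, but here a little nuclear extract may give the cleaner map. Its proteins probably take up the poor sites, which can more than repay the radicals lost.

So I'll use 9% (v/v) splicing-competent nuclear extract, plus 1 mM ATP and 20 mM creatine phosphate, which may or may not matter. I can't borrow our reticulocyte lysate, whose catalase would destroy the peroxide. Nor should I dose from the dissociation constant once competitors are present. I'll try 0.9 and 1.2 µM conjugate against 0.1 µM RNA.

On the day, I'll heat the RNA briefly to 95°C, snap cool it, and assemble everything in 33 µL of 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂. Binding takes 30–45 minutes at 30°C, followed by 5–10 minutes on ice. Then I add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and wait 10 minutes, still on ice. An equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol ends it, and I recover the RNA for primer extension.

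My denominator will be the mock-conjugated parent in identical extract. Once lanes are scaled to unchanging background bands, twofold or more counts as strong, while 1.2 to 2 is weak and needs repeating.

This approach rests on little evidence, so I'll include extract-free tubes, vary the dose, and let reproducible ratios decide. I also need to see that the variants still promote exon inclusion, and that mutating the tract or the RRM's binding face removes the cuts. Even then, a contact might be dispensable for regulation.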